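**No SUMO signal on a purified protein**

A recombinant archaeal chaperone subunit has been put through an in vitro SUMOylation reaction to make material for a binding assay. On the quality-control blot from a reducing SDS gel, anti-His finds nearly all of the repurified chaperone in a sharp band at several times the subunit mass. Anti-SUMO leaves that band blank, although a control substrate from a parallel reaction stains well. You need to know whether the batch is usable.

**Possible cause:** The reaction may have worked. Subunits that stay assembled in SDS can shield SUMO on the membrane while leaving a tag exposed. Evidence for this is thin and comes from kinases, so test it directly before discarding the batch.

**Remedy:** Break the assembly into monomers and blot again.

1. Take equal aliquots, reserving one for your normal preparation.
2. Hold the others in reducing 2× SDS loading buffer, containing 4% SDS and 200 mM DTT, for trial periods of 5, 15, 30 and 60 minutes at 95°C.
3. Use anti-His to select the shortest treatment that releases nearly everything as monomer. If the upper band fades without a gain in monomer, you may be losing protein. If it fragments or aggregates, incubate cooler and longer.
4. Probe the selected and reserved aliquots side by side for His and SUMO.

**Interpretation:** A newly visible band that binds both antibodies, about 15–20 kDa above the subunit per SUMO, suggests that the conjugate was hidden. Check that SUMO protease removes it. Suspect failed conjugation only if the dissociated sample stays blank while the control stains.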